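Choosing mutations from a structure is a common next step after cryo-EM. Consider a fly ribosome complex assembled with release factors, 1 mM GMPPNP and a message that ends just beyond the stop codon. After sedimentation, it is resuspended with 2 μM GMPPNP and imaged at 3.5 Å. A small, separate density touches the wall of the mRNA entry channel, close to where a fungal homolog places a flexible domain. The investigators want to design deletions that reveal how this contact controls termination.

A map can contain molecules from any stage of sample preparation, including those nominally diluted away. An unoccupied RNA channel offers a free nucleotide both stacking partners and positive charge. The supposed contact may therefore be GMPPNP, and a deletion could impair termination for unrelated reasons while appearing to confirm it.

Identify the density before ordering constructs. First, compare its volume with that of a nucleotide elsewhere in the reconstruction. Even a small domain has more than ten times the mass of a nucleotide. Second, if the feature is nucleotide-sized and unconnected, fit GMPPNP, seeking a stacked base and phosphates next to basic side chains or magnesium. Third, refine this and competing additives in one half-map and evaluate them in the other. Finally, since retention of this kind rests on slight evidence, prepare the complex with the analog omitted or substituted, and compare maps at equal resolution. A longer message should also displace it.

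If the nucleotide fits, report it as a likely consequence of assembly at 1 mM and base no deletions on it. Domain mutants become justified when the density supports protein and the domain is conserved in flies.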